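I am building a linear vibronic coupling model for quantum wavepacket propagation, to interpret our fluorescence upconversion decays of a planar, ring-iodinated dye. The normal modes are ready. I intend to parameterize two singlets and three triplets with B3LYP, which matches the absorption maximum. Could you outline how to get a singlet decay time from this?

Settle the electronic basis before fitting anything, because a wavepacket can only use the states you supply. Your five are likely all ππ*, with spin–orbit coupling (SOC) of a few wavenumbers. Excitations out of iodine's in-plane lone pair (nπ*) couple to them about a hundred times more strongly, so they can matter from 2 eV higher.

Start with ADC(2) for roughly ten roots of each spin, extending until the nπ* and C–I σ* states are present. Repeat with candidate functionals in the same triple-zeta basis and pseudopotential, identifying states by their orbitals.

Parameterize only with a functional that gets those upper states about right. M06-2X and BHLYP are sensible candidates. Your absorption match cannot test this: B3LYP can fit the bright state while leaving the charge-transfer nπ* states more than 1 eV low. Since mixing follows (SOC/gap)², that error would be built into the Hamiltonian.

Put the strongly coupled upper states in the model, and retain the out-of-plane modes that mix them with ππ* states. To see how sensitive your decay time is, repropagate with ADC(2) vertical energies.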